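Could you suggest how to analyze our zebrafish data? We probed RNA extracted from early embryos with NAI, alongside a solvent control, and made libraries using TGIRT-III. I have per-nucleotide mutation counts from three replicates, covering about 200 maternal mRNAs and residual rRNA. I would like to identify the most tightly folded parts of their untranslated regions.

Your counts arise in two stages: NAI modifies flexible nucleotides, and the enzyme converts some of those adducts into mutations. A quiet position can reflect inefficiency at either stage. With NAI and TGIRT-III, adenine can be the quietest base, despite its strength in other SHAPE protocols, so pooled normalization could make loose A-rich regions look tightly folded. The evidence is narrow, so check your own libraries.

Keep positions with at least 1,000 reads in both treated and control samples, and subtract the control mutation rate from the treated rate. Before normalizing, divide adenine's mean increase by that of the other bases in each replicate.

Next, examine rRNA of known structure. Weak adenines at accessible, unpaired positions point to the assay. If adenine still separates paired from unpaired sites, try normalizing each base separately. Otherwise, leave it out of folding constraints, since rescaling would magnify noise. Retain a correction only if it improves agreement with the known structure.

Finally, compare 50-nucleotide windows, and call one tightly folded only if it stays quiet with adenines excluded.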